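Why would a bacterium in rich broth announce that it is short of iron? Microbiologists read the gene hutA as such an announcement. Yet in Vibrio lacking its efflux pumps, a stress response turns hutA up while other iron-regulated genes stay flat. The manipulation has its own route to the indicator, and bypasses the thing supposedly indicated. I thought of this when your letter came.

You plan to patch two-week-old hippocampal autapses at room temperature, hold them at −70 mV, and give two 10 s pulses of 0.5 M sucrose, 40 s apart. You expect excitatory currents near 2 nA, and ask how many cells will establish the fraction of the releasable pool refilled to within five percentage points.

Before we count cells, consider that sucrose is your manipulation, current your indicator, and the connection between pipette and cell a second route from one to the other. The bacterial signal errs upward, but yours will err downward. Sucrose can raise access resistance, roughly twofold by the second pulse, so that a large current loses driving force. Going from 8 to 16 MΩ would, in theory, give you a peak ratio of 0.81 with perfect refilling, although charge usually suffers less. More cells would only tighten your error bars around an underestimate.

The doubling comes from one laboratory, so find your own figure. About 100 ms before each pulse, give a 5 mV hyperpolarizing step and divide it by the peak capacitive current. Set exclusion limits beforehand and report both resistances. Then choose your sample size to detect a difference between groups with similar currents and resistance changes, and call the outcome relative recovery of charge at 40 s.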